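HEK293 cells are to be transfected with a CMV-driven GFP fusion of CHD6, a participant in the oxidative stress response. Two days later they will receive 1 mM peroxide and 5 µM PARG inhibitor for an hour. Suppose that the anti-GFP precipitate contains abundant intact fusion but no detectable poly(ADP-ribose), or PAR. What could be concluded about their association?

Model answer: The experiment changes the level of a protein that can affect whether its proposed partner is produced. Absence from a precipitate is informative only if the partner was available, and a bait that prevents its formation will mimic a nonbinder. Recovering intact CHD6 verifies the precipitation but says nothing about available PAR, so association cannot be excluded.

Indeed, CHD6 overexpression strongly suppresses peroxide-induced PAR, and blocking breakdown by PARG does not replace the missing synthesis. Total PAR should first be compared with that in GFP-only cells, with and without peroxide. If it is depleted, incubate 2 mg of extract with 5 µL of streptavidin beads bearing biotin-PAR for two hours at 4°C, wash, and detect GFP. Retention on these beads, but not on biotin-only beads, would support association, provided that GFP alone stays unbound. A negative counts only if GFP-CHD4 binds.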